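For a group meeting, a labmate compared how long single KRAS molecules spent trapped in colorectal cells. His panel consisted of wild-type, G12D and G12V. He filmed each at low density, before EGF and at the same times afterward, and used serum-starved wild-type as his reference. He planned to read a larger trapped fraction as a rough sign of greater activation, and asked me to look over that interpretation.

His reading is reasonable. Ranking by activity can fail when an inactive mutant such as S17N clings to a slow activator such as SOS1 and becomes heavily trapped without signaling. His panel contains only wild-type and oncogenic KRAS, among which trapping broadly follows activation. He should go ahead, dividing trapped time by tracked time and comparing each time point with his starved reference. Since results vary between laboratories, an ordinary GTP-loading pull-down is a sensible check that the relationship holds in his cells.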